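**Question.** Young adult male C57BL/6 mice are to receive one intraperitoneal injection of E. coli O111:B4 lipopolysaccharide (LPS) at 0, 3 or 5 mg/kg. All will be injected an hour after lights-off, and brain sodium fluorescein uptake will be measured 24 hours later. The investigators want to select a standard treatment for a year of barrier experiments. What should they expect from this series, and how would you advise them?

**Model answer.** Time of day is a well-known influence on LPS responses, but it cannot confound groups that are all injected at the same hour. More telling is that the candidates differ only in the size of one insult, although the winner must pass two tests, efficacy and tolerability. When effect and injury climb together, every candidate can fail one test or the other.

With O55:B5 LPS, 3 mg/kg can fail on efficacy, barely raising fluorescein entry, and 5 mg/kg can fail on tolerability, causing deaths alongside some leak. O111:B4 may differ in potency, so the same outcome is a suspicion and those thresholds may shift. If it occurs, the investigators might reject the preparation as useless, or accept a year of avoidable deaths and data drawn only from survivors.

They should be prepared to find no useful single dose, and should pilot a lower one given repeatedly. For O55:B5, two doses of 2 mg/kg a day apart can produce consistent leak with negligible mortality. This does not follow from dose-response theory, its cause is unknown, and other laboratories' results are mixed.

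I would give a small group 2 mg/kg of their own lot an hour after lights-off on two consecutive days, with humane endpoints in place, and measure uptake 24 hours after the last injection. It should become their standard only if the mice survive and consistently exceed vehicle controls on the same schedule.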